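How many things does one mutation change? When the energy sensor AMPK is made in bacteria, replacing one cysteine also prevents the self-phosphorylation that steadies its drug pocket, possibly because oxidation of that cysteine drives the reaction. A working enzyme can then seem deaf to drugs.

Similarly, clipping the last residue from a protein's docking site for 14-3-3, a phosphate-binding partner, weakens both the grip and the addition of the phosphate. In cells, two moderate defects pass for a total loss of affinity. Each alteration does more than it is blamed for.

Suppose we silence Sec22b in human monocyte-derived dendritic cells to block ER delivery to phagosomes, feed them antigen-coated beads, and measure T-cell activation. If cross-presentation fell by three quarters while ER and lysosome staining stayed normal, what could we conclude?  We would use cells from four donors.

Here too, one intervention stands for one function, although shared machinery can fail in several ways at once. Silencing corresponds to the mutation, and ER delivery to the intended target. Any second casualty would inflate the importance of delivery, so we could conclude only that the treatment impairs presentation.

There is a specific candidate. In mouse dendritic cells, Sec22b shRNA can nearly erase storage endosomes carrying the peptide-trimming enzyme IRAP and syntaxin 6, while ER and lysosomes look normal. IRAP loss alone hastens phagosome maturation and impairs cross-presentation. The endosome evidence rests on one hairpin, so human cells need their own check. Co-stain Sec22b, IRAP and syntaxin 6, image silenced and control cells at identical settings, and plot both markers against residual Sec22b per cell. If they fall with it, withhold the attribution to ER delivery.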